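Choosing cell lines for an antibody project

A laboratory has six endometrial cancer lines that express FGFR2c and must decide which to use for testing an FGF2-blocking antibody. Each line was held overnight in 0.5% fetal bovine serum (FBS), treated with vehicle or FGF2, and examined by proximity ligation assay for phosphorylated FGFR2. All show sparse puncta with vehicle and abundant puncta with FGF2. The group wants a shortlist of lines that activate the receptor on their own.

A shortlist drawn from these images could exclude the very lines the project needs. Overnight starvation can suppress a cell's own FGF2 while leaving its receptor responsive, so an autocrine line looks inactive even though its positive control works.

Base the selection on cells in 10% FBS. Grow each line to 60–70% confluence, wash, and give fresh 10% FBS for 16 hours, keeping a parallel set in 0.5%. For the last 30 minutes, treat both sets with vehicle, 10 ng/mL FGF2, 300 nM of the FGFR inhibitor infigratinib, or both agents, always with 5 µg/mL heparan sulfate. Count puncta per nucleus, and stain untreated wells from each set for FGF2.

Shortlist lines that contain FGF2 and have high, inhibitor-sensitive basal signal. Because serum may also activate the receptor, confirm candidates by FGF2 neutralization and knockdown.

Evidence for this masking is thin, and results differ among laboratories, with some FGF loops in other cell types persisting without serum. Compare the two sets for every line, and accept a starved negative only where FGF2 expression is preserved.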